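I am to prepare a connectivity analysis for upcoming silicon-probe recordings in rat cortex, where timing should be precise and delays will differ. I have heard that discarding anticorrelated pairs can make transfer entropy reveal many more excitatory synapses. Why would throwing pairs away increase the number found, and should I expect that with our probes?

The answer lies in the threshold. Transfer entropy rewards prediction, including prediction of silence. In spiking simulations, many strongly predictive pairs are anticorrelated, and most of them are unconnected. They count as errors, so maintaining precision demands a high cutoff. Once they are gone, the cutoff can fall and admit real synapses. I needn't know what makes them anticorrelated to see this, and I can't conclude that they're inhibitory.

The severalfold gain belongs to randomly wired models with sparse, irregular firing. Our recordings would benefit little if few top pairs were negative, so I have to look.

Since a wrong lag can also make excitation negative, I'll begin with millisecond cross-correlograms and try each pair's peak delay. There I'll count joint binary states and require n11·n00 − n10·n01 to be positive. After a power transform to minimize skewness, I'll regress away background, the source's average score to other cells times the target's average from other cells.

I'll build that version and verify it on cortex-like simulated recordings before relying on its candidates.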